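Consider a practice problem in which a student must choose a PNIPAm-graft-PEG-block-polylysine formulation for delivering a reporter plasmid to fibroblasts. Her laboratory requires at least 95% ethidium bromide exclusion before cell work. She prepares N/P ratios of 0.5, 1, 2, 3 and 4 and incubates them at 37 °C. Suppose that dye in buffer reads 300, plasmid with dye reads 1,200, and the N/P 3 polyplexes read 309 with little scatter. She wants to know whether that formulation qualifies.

**Question 1. Do these numbers establish that it passes?**

They do not. The familiar calculation gives 100 × (309 − 300)/(1,200 − 300) = 1% residual fluorescence, but it assumes that the background is still 300 once polymer is added. Copolymers of this type can suppress ethidium emission by something like 25% with no DNA present. Signal from reachable DNA can fill that gap and leave the total looking like plain dye. Low scatter is no protection, because all the wells are shifted alike. For now, she has grounds for only a tentative range.

**Question 2. What should she measure and calculate?**

She should remake the series and pair every ratio with a blank that omits only the plasmid, keeping the polymer concentration, dye, buffer and time at 37 °C unchanged. A single plate should carry dye alone (B), plasmid with dye (D), the polyplexes (S) and their paired blanks (P).

The fraction quenched is q = 1 − P/B, and B is an adequate background only if q stays at zero within error across the series. Relative fluorescence is 100 × (S − P)/(D − B), where the polymer-free reference still has B subtracted. She must measure P herself, since the 25% value is weakly established and may not hold in her buffer.

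**Question 3. If P were 228 and the other readings were unchanged, what could she conclude?**

Then q would be 0.24, and relative fluorescence would be 100 × (309 − 228)/900 = 9%. Her first answer would be low by 100 × qB/(D − B), or eight points. Exclusion of 91% is strong, but it misses the requirement.

The 9% describes relative dye accessibility and does not count uncondensed DNA. It is also inexact, because binding may alter the polymer's quenching and intercalated dye may itself be quenched. She should finish by looking for a plateau in the corrected series, testing binding by gel retardation and examining compactness by light scattering.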